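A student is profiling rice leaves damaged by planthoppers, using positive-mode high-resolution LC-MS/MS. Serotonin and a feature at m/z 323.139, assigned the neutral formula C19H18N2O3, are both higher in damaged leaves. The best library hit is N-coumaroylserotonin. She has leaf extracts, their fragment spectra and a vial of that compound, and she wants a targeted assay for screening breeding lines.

**Does her evidence justify tuning on the vial?**

It does not yet. Shifting an oxygen across the amide bond preserves the precursor mass, and isomers can share fragments and rise with serotonin. In beer from Fusarium culmorum-infected malt, this formula can belong to a cinnamoyl amide with the extra oxygen on its amine. That says little about rice, which needs its own check.

**What should she read from the leaf spectrum?**

She should find the acyl ion and subtract it from 323.139. Coumaroyl at 147.044 leaves 176.095, fitting serotonin. Cinnamoyl at 131.049 leaves 192.090, fitting oxygenated serotonin or an isomer. Caffeoyl at 163.039 leaves 160.100, fitting tryptamine.

**How should she proceed if she finds 131.049?**

She should optimize 323.1 → 131.05 on leaf extract and test 103.05 and 77.04 as qualifiers. She should then spike in the standard while also recording 323.1 → 147.04. A separate peak rules out the library hit. With the oxygen positions unknown, she should report relative responses for a putative oxygenated cinnamoyl-serotonin derivative.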